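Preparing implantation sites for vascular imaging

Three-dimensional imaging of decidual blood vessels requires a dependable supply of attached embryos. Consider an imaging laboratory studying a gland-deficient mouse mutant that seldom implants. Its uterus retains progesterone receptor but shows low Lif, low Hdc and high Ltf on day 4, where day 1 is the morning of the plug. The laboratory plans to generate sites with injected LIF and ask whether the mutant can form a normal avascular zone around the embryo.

Give LIF when the mutant uterus reaches its own receptive state, which may be a day later than normal. LIF acts on progesterone-primed tissue, and a blunted response can slow priming without abolishing it. Copying the natural day 4 pulse may therefore yield no sites in animals that would respond on day 5.

1. Locate the window. Measure Ihh, Hdc, Fst and Ltf in mutants on days 4 and 5, using day 4 controls as the reference. Recovery of the first three, with falling Ltf, indicates a delay. Normal serum hormones do not rule one out. If the targets never recover, later dosing is unlikely to work.

2. Dose at the best match. For a one-day delay, administer 50 µg LIF intraperitoneally at 09:00 on day 5.

3. Verify attachment on day 6 by blue dye and COX2 staining around embryos. Collect vehicle-treated mutants at the same time, because some implant spontaneously. A day 4 dosing group, if affordable, demonstrates the shift.

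4. Match specimens by time since attachment, pairing day 7 rescued mutants with day 6 controls. Even with normal site numbers, Bmp2 and Wnt4 may be low and vessels may enter the primary decidual zone.

5. Before calling such defects intrinsic to the vasculature, lengthen priming by inducing diapause in both genotypes. Ovariectomize on the morning of day 4, and inject 2 mg progesterone subcutaneously every day from day 5 until collection. On day 9, give 25 ng estradiol subcutaneously together with 50 µg LIF. Examine attachment on day 10 and decidualization on days 11 and 13. Defects that disappear point to insufficient priming.

This approach is based on a single mutant line, so repeat the first step for each genotype and background. Normal decidual tissue does not establish that a gland-deficient uterus can carry a pregnancy to term.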